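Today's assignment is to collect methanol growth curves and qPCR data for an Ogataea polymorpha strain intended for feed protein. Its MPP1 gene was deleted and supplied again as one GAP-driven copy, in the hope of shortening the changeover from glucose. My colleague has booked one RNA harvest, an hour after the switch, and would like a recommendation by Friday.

That harvest could flatter the strain. Constitutive activator can give a head start, then be overtaken as the native gene is induced. One such copy means slow methanol growth in Komagataella phaffii and none in Candida boidinii. I cannot assume the severity in Ogataea, so I must measure how many copies it needs.

I will request verified one-, two- and three-copy strains, plus a native-promoter complement. Harvests will run hourly from just before the switch through hour four, covering MPP1, alcohol oxidase, DAS and FLD1. Everything gets normalized to ACT1 and expressed against the complement on glucose, so I can see which strains approach its induced levels.

Growth needs several days, with Nash assays of the supernatant alongside. A passing formaldehyde peak is ordinary, persistence suggests imbalance, and none in a stalled culture suggests little methanol oxidation.

My recommendation will be the smallest dosage with control-like growth and clearance, if one exists. Should our process depend on expression adjusting to methanol concentration, I will recommend the native promoter even if growth recovers.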